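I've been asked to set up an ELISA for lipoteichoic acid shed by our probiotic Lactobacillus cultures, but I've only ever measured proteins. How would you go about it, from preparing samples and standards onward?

I'd use a sandwich ELISA against LTA's polyglycerophosphate backbone, whose repeats let one monoclonal both capture and detect. First confirm that it recognises your strain.

- Spin cultures, filter at 0.22 µm and freeze aliquots, recording OD600 for normalisation.
- Use butanol-extracted LTA from your strain as the standard, initially at 1 to 1,000 ng/mL. Commercial S. aureus LTA is easier but gives only relative values.
- Coat antibody overnight at 2 to 5 µg/mL, block with 1% BSA and incubate samples for two hours. Follow with biotinylated antibody at 1 µg/mL, streptavidin-HRP and TMB.

Test neutralised samples at 1:10 to 1:1,000, with medium-matched standards, blanks and spikes. Keep detergent constant because LTA forms micelles. If recovery is poor, try an inhibition ELISA on LTA-coated plates, which also detects smaller fragments.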